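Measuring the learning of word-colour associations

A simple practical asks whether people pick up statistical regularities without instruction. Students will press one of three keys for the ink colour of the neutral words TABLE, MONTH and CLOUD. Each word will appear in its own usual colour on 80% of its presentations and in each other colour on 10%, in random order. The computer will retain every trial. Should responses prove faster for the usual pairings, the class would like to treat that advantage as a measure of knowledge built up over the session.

Subtracting the two means confounds a pairing's frequency with its recency. A usual pairing requires the same response as the word's last presentation 80% of the time, whereas a rare pairing does so 10% of the time. Any benefit from that match therefore contributes seven-tenths of its size to the apparent learning.

In first blocks of the three-colour keypress Stroop task, adjusting for this match removes the difference in interference between mostly congruent and mostly incongruent blocks. Adjusting for previous-trial congruency removes only about half. Laboratories do not all find this, and how far it extends to neutral words remains open, so examine the class data directly.

Before cleaning the data, identify each word's last presentation within student and block, however many trials intervene. Enter +0.5 for the same required response and −0.5 otherwise. Discard first presentations and trials with mistakes on the current, preceding or last-presentation trial. Fit multilevel models of response time by pairing frequency, with and without this variable, on identical trials. Then add response repetition and separate lags of 1, 2, and 3 or more.

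Report both estimates, and consider only the surviving advantage as possible accumulated knowledge.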